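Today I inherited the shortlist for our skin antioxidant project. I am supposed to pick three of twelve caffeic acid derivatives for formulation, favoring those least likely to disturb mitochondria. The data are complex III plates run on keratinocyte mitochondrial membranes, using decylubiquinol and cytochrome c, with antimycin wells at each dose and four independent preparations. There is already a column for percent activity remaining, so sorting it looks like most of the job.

Sorting that column could penalize compounds just for being good electron donors. They may feed cytochrome c by a route that competes with the enzyme, so the antimycin wells can overstate the background in the working wells, even at the same dose.

Before ranking, I need each compound's total rate T, antimycin rate B, and S = T − B plotted against dose in identical absolute units. I will calculate changes from each preparation's vehicle, with confidence intervals, and split the loss using ΔS = ΔT − ΔB.

A lower T with unchanged B counts against a candidate. A higher B with convincingly steady T gets labeled "possible interference, inhibition not established." Movement in both could mean both effects, and wide intervals mean I cannot tell.

Wherever B increases, I will test the compound against each substrate and their mixture without membranes, remembering that this misses membrane-dependent bypasses. Those candidates are not cleared either, since side reactions can conceal inhibition. I will get oxygen consumption data before choosing the final three.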